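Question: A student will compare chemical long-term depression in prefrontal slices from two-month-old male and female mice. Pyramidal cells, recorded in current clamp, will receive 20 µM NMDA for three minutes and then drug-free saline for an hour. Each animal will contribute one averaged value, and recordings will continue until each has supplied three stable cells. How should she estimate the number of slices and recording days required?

Model answer: Treating cells as independent replicates is the familiar danger, but averaging within animals avoids it.

Her estimate depends on yield, and yield depends on a self-amplifying stimulus dying away unaided. If a drug persists in tissue while the response heightens sensitivity to it, the most susceptible cells may never recover. Losses are then related to treatment, and replacing them fills the quota without repairing the sample.

In hippocampal slices from mice this age, the proposed dose with washout alone irreversibly depolarizes some neurons, probably because NMDA lingers while voltage-dependent magnesium block is lifted. The frequency is unknown, and the effect is only a suspicion in prefrontal cortex. Should it occur, she would need extra days and would compare the resistant cells of each sex. Unequal losses could create or conceal a difference.

She should settle the induction method before making a timetable. The hippocampal remedy is an immediate five-minute chase with the antagonist APV at 100 µM, in saline containing 1.3 mM magnesium and 1 mM ascorbate, and depression survives it. She should pilot this in both sexes alongside APV-only controls, confirming depression and logging every cell that fails to repolarize. If failures persist, she should check APV's arrival time. She can then divide the required cell count by the pilot's completion rate, allowing one fresh slice per attempt.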